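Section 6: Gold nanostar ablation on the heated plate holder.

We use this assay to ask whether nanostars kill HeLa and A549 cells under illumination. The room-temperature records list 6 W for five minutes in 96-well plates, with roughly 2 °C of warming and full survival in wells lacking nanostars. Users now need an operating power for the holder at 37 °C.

1. Assume that 6 W will now kill control cells. The warmer start can shrink tolerance around three- to fivefold, and a predicted 39 °C in the medium may understate what the cells experience.
2. Test each line without nanostars at 0, 0.6, 1.2, 1.8, 2.4 and 3 W under the exact final conditions. Beginning at 2 W could leave you with no usable setting.
3. The next day, normalize background-subtracted metabolic readings to unexposed wells given equal holder time, so that holder effects cancel. Check cell numbers and a death stain, as wells can thin out without obvious death.
4. Adopt a power below the weaker line's first drop. Require 90% survival across three repeats to guard against noise.
5. Load a separately verified nontoxic nanostar dose and wash. Include untreated, light-only and nanostar-only wells to show that killing needs both.
6. Note the initial temperature and W/cm². Retest after hardware changes, because the factor above is thinly supported and thresholds vary between setups.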